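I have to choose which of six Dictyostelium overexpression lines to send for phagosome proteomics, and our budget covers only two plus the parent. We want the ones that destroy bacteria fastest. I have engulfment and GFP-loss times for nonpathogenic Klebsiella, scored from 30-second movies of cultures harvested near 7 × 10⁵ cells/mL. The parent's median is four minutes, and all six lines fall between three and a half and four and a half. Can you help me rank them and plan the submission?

Hold the submission until you have ranked the lines against a slower parent. Every candidate is within one frame of a control that is already very fast, so you could spend the budget on noise and discard your best line.

Dense growth can slow destruction severalfold, although you need to verify that in your background. Test the parent at 0.7, 2, 3.5 and 5 × 10⁶/mL, and settle on the lowest density where median fluorescence lasts 15–20 minutes and cells move and feed normally. Bring all seven lines to that same density, adjusting inocula for their doubling times. Otherwise, the slowest grower may win simply by being sparse.

Plan roughly eight independent repeats with 30 bacteria per line, including the parent each time. Score each candidate per repeat as 100 × parental AUC / candidate AUC, where AUC is the area under the Kaplan–Meier curve for the first 75 minutes after engulfment.

Submit up to two lines that score highest and consistently exceed 100, provided their uptake matches the parent's and their advantage does not track harvest counts. Grow the proteomics samples to the same density, since the advantage may not extend to sparse cultures.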